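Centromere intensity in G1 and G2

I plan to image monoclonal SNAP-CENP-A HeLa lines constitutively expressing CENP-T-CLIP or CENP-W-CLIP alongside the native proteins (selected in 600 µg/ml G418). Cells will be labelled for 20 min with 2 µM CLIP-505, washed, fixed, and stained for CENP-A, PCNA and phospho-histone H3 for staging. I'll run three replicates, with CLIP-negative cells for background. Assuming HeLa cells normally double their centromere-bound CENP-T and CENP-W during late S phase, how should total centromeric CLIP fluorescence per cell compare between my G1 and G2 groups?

Because there is no quench, your pulse labels old and new CLIP protein alike and reports the tagged amount present. With constitutive expression, the tagged share of each protein should be broadly steady through the cycle, so competition from native protein and incomplete labelling should scale both groups similarly.

Constitutive expression of a tagged centromere protein could disturb division or cycle progression, making the clones unrepresentative. To change this comparison, though, it would have to move loading outside the interval between G1 and G2, or substantially alter the amount loaded. Stable clones that proliferate normally and retain the native proteins are unlikely to be that abnormal. A modest delay would mainly change how many cells occupy each stage, which matters little when you stage them individually.

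Staging could also compress the difference, since early G2 cells with weak phospho-histone H3 and no PCNA foci can resemble G1. G1 cells are much more numerous, so this should be a small effect, and nuclear size and paired centromere spots help identify the strays.

I would expect G2 cells to have about twice the total centromeric CLIP fluorescence of G1 cells in both lines, since the complement doubles in late S and is halved between daughters at division. Sum the background-subtracted intensity over all centromeres through the whole nucleus, so that it doesn't matter whether sisters are resolved, and calculate the ratio within each clone.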